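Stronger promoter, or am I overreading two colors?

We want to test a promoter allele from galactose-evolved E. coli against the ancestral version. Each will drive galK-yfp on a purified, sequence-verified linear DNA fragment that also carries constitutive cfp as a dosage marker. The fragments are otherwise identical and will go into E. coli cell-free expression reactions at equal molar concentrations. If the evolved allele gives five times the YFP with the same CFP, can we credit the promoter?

Best answer: You can. An unchanged marker is unsafe evidence in E. coli cells evolving under selection for higher galK expression, where some lineages gain copies of the gene without any rise in CFP. Your reactions contain equal amounts of defined DNA, with no dividing cells to acquire or enrich extra copies. You set the gene dosage yourself, and the promoter is the only difference between templates. Compare the background-subtracted YFP/CFP ratios as usual, and report the evolved promoter as giving fivefold higher expression in the cell-free assay.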